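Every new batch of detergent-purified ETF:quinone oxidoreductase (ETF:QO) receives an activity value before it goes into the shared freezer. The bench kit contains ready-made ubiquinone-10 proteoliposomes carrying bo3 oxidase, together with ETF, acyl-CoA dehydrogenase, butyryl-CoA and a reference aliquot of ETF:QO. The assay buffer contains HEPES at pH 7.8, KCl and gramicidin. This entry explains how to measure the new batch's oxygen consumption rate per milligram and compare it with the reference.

The timing of ETF:QO addition matters when vesicles have to make ATP. Adding it after they are finished can impair synthesis from about 0.5 µM, probably by making them leak protons, so ATP work calls for incorporating it before detergent removal. Here the buffer contains gramicidin, which already collapses the gradient, and the readout is electron transfer. Use the ready-made vesicles and add the enzyme straight to the chamber.

1. Calibrate the oxygen electrode at 32 °C and warm the buffer to match. Both oxygen solubility and enzyme activity depend on temperature.
2. Add buffer and a fixed amount of proteoliposomes. Use one vesicle batch throughout so that oxidase and quinone contents stay constant.
3. Pipette in the ETF:QO and stir for a few minutes. It associates with the membrane unaided. Balance the runs with storage buffer so that they all contain the same amount of detergent.
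4. Add ETF and dehydrogenase, starting at about 4 µM each. These must supply electrons faster than the test enzyme can use them.
5. Seal the chamber and record a baseline. This captures electrode drift and any oxygen use that is independent of substrate.
6. Inject butyryl-CoA to 5 mM and take the initial slope, minus the baseline. Later readings may be affected by product accumulation or oxygen depletion.
7. Repeat without ETF:QO and subtract this blank, because reduced flavoproteins can react with oxygen directly.
8. Repeat with half as much ETF:QO. The corrected rate should halve. If it does not, dilute further until the test enzyme limits the reaction.
9. Divide the oxygen consumed per minute by the milligrams of ETF:QO added. Measure the reference in the same session and log the ratio, which allows for ageing of the kit. Label the value as electron transfer activity, since that is what this assay establishes.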